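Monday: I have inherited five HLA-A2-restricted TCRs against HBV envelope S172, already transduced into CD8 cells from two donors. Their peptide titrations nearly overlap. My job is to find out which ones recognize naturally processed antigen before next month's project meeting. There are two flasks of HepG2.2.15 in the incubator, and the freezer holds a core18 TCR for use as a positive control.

What would a blank plate tell me if I used only those flasks? Very little. S172 receptors can overlook HepG2.2.15 while recognizing other envelope-positive cells, and the core18 control would look healthy regardless. I could throw away five usable TCRs.

The cause might be scarce antigen meeting modest avidity, or partly the host cell. Evidence is thin, so my first experiment should vary both expression and background. I need envelope-rich HepG2-SML beside HepG2.2.15, plus HLA-A2 HeLa transfected with full-length S carrying the matching epitope. Parental HepG2 and mock-transfected HLA-A2 HeLa will expose nonspecific receptors, which I will discard.

I'll plate ratios from 1:1 to 1:50, counting TCR-positive cells only, and read both IFN-γ and survival, at 72 hours for the hepatoma lines. A negative counts against a receptor only if one of its four companions specifically recognizes that same target. If all five fail everywhere, I'll raise expression and try another background.

Survivors get compared in CD4 cells, and the best go onto infected HLA-A2 HepaRG, since HeLa only establishes that processing is possible.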